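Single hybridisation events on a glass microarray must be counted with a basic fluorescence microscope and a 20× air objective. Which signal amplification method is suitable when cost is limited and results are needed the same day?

I would use rolling circle amplification (RCA). Each event produces one tethered DNA coil, about a micrometre across, that binds hundreds of fluorescent oligos and is bright enough to count with a 20× air objective. It takes four to six hours and needs only small amounts of two common enzymes.

Hybridise the target to the array, then add a 5′-phosphorylated padlock probe at 10 to 100 nM and close it with T4 DNA ligase for 30 to 60 minutes at 37 °C. You need a free 3′ end to prime synthesis, supplied by the target near the padlock site or by a separate primer. Wash, then amplify for 60 to 120 minutes at 30 °C with about 0.5 U/µL phi29 polymerase, 250 µM dNTPs and 0.2 mg/mL BSA. Stain for 30 minutes with 10 to 100 nM Cy3-labelled detection oligo in 2× SSC with 20% formamide, wash and mount in antifade.

On streptavidin-coated glass, include 15% PEG 4000 during amplification to get bright, round spots. Without it, products spread into faint, irregular shapes that get missed or counted twice. The benefit on other coatings is uncertain, so compare 0, 10, 15 and 20% for spot count, brightness and roundness.

Use a monochrome camera and your highest-aperture 20× objective, ideally 0.5 NA or above. Keep the chamber sealed and humid, because drying creates bright artefacts. Include a no-target control and a tenfold dilution series, since overlapping products cause undercounting. A 100 µm feature accommodates only a few hundred resolvable spots.

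If you don't need ligation to discriminate single bases, use a reporter oligo carrying a preformed circle, which saves a step but needs more careful washing. Hybridisation chain reaction is the better choice when enzymes must be avoided, although its dimmer spots can be marginal at 20×. Branched DNA is convenient if you can afford a kit. Tyramide amplification is fast and bright, but stray peroxidase also makes spots, so it is better for measuring overall feature intensity.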